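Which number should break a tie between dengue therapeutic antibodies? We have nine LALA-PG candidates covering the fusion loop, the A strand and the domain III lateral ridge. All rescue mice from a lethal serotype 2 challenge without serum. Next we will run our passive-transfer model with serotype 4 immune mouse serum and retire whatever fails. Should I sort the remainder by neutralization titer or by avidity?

Change the serum first, and retire candidates only on results with human convalescent serum. Protection seems partly competitive, and an antibody that loses against the mouse repertoire can succeed against ours. Use at least two donors separately, each recovered from primary serotype 1, 3 or 4 infection.

Neither of your numbers compares well across epitopes. Instead, preincubate virus for 30–45 minutes with each serum at its peak enhancing dilution on K562 cells. Add candidate for a similar interval, halving from 2,000 ng/mL, then add cells. At 48 hours, use cytometry to calculate infection as a fraction of the serum-only value. Under about 0.5 at 1,000 ng/mL is promising.

Establish each serum's mouse dose, transfer it the day before sublethal challenge, and treat the day after with all nine in separate groups. Nonbinding-control animals should reach humane endpoints, whereas known-protector and nonimmune-serum animals should survive.

This rests on little data and no patient validation, so check the cutoff against your own survival results. Mouse serum can remain as a tougher tiebreaker.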